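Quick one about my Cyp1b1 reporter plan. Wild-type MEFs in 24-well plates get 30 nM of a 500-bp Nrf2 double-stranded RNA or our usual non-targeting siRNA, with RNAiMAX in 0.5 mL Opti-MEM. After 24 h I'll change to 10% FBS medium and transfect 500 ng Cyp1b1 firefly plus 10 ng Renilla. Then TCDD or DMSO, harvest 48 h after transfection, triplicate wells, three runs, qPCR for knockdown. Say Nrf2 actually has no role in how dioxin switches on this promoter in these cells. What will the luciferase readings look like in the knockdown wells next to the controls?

Lipid transfection can stress cells and dampen a reporter, but both arms get the same RNAiMAX, so that alone won't separate them. What differs is the length of the RNA. Your control is about 21 bp, while a 500-bp duplex looks like a virus to a fibroblast. It activates PKR, OAS/RNase L and the sensors that induce interferon, so translation falls, RNA is degraded and cells may die. If 30 nM refers to whole duplexes, you're also adding roughly 5 µg per well against 0.2 µg of control, far more than is needed to trigger that response.

The reporters will then enter cells that have spent a day in an antiviral state. Renilla won't reliably correct for this, since the two luciferases have different promoters and turnover, and its counts may approach background. The qPCR could also show less Nrf2 message without telling you whether the loss was specific. I'd switch to two independent Nrf2 siRNAs matched to your control in length and dose, and add Ifit1 to the qPCR to check for an interferon response.

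As planned, expect normal TCDD induction in the controls and much lower firefly and Renilla readings in the long-RNA wells, with either TCDD or DMSO, probably with fewer surviving cells. Normalised induction may be blunted or erratic, so it could look as though the promoter needs Nrf2 even though it doesn't.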